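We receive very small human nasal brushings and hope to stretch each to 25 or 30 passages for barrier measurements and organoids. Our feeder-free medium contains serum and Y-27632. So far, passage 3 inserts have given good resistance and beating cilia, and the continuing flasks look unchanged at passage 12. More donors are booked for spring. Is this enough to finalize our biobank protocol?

A protocol approved on those results would assume that early differentiation predicts late performance. In pig airway cells it does not. Prolonged growth in ambient oxygen leaves their appearance intact, but by around passage 30 their inserts and organoids usually break apart, even if differentiated in low oxygen. They fare much better when expanded at 2% O₂ and differentiated in ambient oxygen with Y-27632.

That knowledge has little replication, and human nasal cells may differ, so test it before finalizing.

1. Divide new brushings between 2% and ambient oxygen at first plating, keeping everything else identical.
2. Freeze stocks regularly and carry both lineages to your intended passage, if they grow that far.
3. Differentiate inserts and organoids from both in ambient oxygen, with and without Y-27632.
4. For at least three weeks, track organoid integrity, cell attachment and blank-subtracted resistance multiplied by membrane area. Watch the second week closely.
5. Stain for cilia and mucins individually.

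Adopt whichever conditions give lasting, differentiated cultures across donors at the passage you will distribute.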